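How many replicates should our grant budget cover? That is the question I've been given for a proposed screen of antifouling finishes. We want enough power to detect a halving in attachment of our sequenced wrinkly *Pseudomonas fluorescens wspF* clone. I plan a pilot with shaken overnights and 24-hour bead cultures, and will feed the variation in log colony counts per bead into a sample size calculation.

I need the variance of the right count. Cultures like ours can yield something like one-third smooth colonies, judging from one clone observed at the bench with no check of its initial purity. Totals would then blend two types, and their scatter could give me the wrong sample size for the mutant.

I'll plate every pilot inoculum and bead harvest, score both colony forms, and list wrinkly and total colony-forming units separately. I'll calculate replication from the log wrinkly counts per bead, and budget for plating both stages throughout the screen.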